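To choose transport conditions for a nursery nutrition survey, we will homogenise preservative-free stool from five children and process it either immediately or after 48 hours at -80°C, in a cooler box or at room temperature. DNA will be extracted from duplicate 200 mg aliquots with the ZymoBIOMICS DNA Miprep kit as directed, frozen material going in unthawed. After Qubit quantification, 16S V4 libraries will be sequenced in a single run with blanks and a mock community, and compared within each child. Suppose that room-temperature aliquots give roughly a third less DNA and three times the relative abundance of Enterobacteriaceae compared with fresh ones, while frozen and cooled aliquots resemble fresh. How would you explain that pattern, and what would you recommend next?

The first thing I notice is that homogenising also mixes air into the stool. With no preservative, a tube at room temperature then lets facultative Enterobacteriaceae grow while some strict anaerobes die, lyse and lose DNA to nucleases. Cooling slows both processes, and freezing stops them.

Could the rise simply reflect everything else disappearing? Losing a third of the DNA, all from other organisms, would raise the Enterobacteriaceae share only 1.5-fold. Three times the share of two-thirds the total suggests roughly a doubling in absolute amount. That is approximate, since Qubit also counts host and food DNA, but it is easily achievable in 48 hours.

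I also wonder whether extraction could create the pattern. Beads shear DNA as well as opening cells, and the binding column and inhibitor-removal filter lose some, but all aliquots meet the same materials. A saturated column would tend to hide a yield difference. Ice can rupture cells, but adding stool unthawed to lysis solution gives nucleases little opportunity, and the agreement between frozen and fresh argues against a meaningful effect.

I would therefore read this as real deterioration at room temperature, most likely Enterobacteriaceae growth alongside degradation of other DNA. I would recommend cooler boxes for up to 48 hours, followed by -80°C storage and extraction without thawing. Next I would pilot the actual nursery route with prompt chilling, the same ice-pack arrangement and temperature loggers, aiming for about 4°C and flagging samples that warm. Total 16S and Enterobacteriaceae qPCR could confirm growth, but the transport decision needn't wait for it.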